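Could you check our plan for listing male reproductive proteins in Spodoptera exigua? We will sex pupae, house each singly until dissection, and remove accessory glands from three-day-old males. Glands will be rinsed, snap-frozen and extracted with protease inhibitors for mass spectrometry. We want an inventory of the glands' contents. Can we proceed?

Most people would ask about degradation, which your freezing and inhibitors already address.

Assigning a whole protein list to one sex does invite another question, since samples can acquire molecules from a partner they have touched. Spermatophores dissected from females have that problem. It can be reduced by separating the pair at five minutes, after which the male completes the spermatophore alone, although cleavage still occurs, apparently through his own proteases.

But acquiring female material requires contact with a female, and your males are isolated from the pupal stage. Everything you dissect predates any mating, so there is no female contribution to remove. Go ahead with the rinse, freezing and extraction as written, and report the list as accessory gland proteins before transfer.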